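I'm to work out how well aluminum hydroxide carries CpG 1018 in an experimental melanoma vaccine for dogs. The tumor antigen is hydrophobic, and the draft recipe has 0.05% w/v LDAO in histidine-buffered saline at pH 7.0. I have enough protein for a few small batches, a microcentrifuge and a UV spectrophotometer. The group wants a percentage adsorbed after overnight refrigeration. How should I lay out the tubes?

Ordinarily I'd spin the samples and count the shortfall against an aluminum-free control as bound, but that can't tell adsorption from other ways of leaving solution. In saline with 2 mM phosphate, 0.05% LDAO causes CpG 1018 loss with no aluminum there at all, even at pH 7.0 with nothing visible in the tube. My control would contain LDAO too, and unequal losses could skew my answer in either direction.

I can't assume histidine behaves like phosphate, and labs don't all see the same effect, so I'll work in this order.

1. I'll tally the LDAO arriving from every stock.
2. I'll make replicate CpG tubes in my histidine buffer without aluminum, half with the final LDAO concentration and half with none.
3. I'll refrigerate and spin them exactly like real samples, then read the supernatants at 260 nm against matched blanks. If the LDAO set is lower by more than the replicate spread, my assay is affected.
4. I'll bring LDAO down as far as the tumor antigen will stand.
5. I'll check CpG recovery again with antigen included, still without aluminum.

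Can I be certain this will fix it? Reducing LDAO is the sound way to limit the loss. In the phosphate saline, CpG alone at 0.6 mg/mL remains completely dissolved overnight at 2–8 °C with 0.004% LDAO. With antigen, though, some loss may remain even at 0.001–0.004%, which is why I need step 5. If it does remain, leaving LDAO out is only worth a try, since this protein could aggregate. I'd do that in one small batch and watch its solubility.

The protein-free tubes cost me no antigen, so I'll start them tonight and save the binding run for conditions that give all the CpG back.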